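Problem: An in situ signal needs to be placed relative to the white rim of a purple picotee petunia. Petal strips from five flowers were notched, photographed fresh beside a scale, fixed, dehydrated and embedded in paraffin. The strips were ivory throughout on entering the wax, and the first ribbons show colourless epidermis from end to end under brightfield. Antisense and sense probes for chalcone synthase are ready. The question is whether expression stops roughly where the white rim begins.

Solution: Hybridize as usual and map the colour boundary from the fresh photographs.

Dewaxing can destroy a useful reference when pigment has survived embedding. This can happen in snapdragon, where magenta and yellow regions may remain visible in wax sections. Such slides should be photographed before dewaxing so that colour and signal can be compared in the same cells. Your strips, however, were already ivory, and the ribbons confirm that no pattern remains. Photographing every section in wax would add no pigment information.

1. On each fresh photograph, mark the edge of the purple region, the notch, the petal margin and the main veins.
2. Cut serial sections across the expected boundary. Record their order, thickness and orientation so that each can be assigned to a line on the photograph.
3. Mount, dry, dewax and hybridize normally. Put the sense probe on neighbouring sections to assess background.
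4. Develop and photograph the signal, including the landmarks in the frame. Mark where epidermal expression ends without consulting the colour boundary.
5. Match each section to its fresh photograph using the notch and veins. Transfer the colour boundary as a fraction of the distance between the nearest landmarks, because shrinkage changes absolute distances.
6. Estimate mapping error from a landmark that you left out of the matching. Treat any smaller gap between the boundaries as unresolved.
7. Repeat for all five flowers and check whether they agree.

Matching a curved petal to a thin slice is unlikely to resolve a few cells, but it suits the question of whether expression ends near the rim. If some purple tissue lacks signal, consider the age of the flower, since pigment can remain after the transcripts have gone.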